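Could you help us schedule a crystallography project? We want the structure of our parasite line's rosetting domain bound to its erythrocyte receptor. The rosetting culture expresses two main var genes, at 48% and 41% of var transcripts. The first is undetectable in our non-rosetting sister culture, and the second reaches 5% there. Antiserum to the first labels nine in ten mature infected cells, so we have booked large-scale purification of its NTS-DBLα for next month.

Scaling up the exclusive variant is the natural first move, but you could crystallize a passenger. Cells may display it beside the real adhesin, producing exactly your staining. The second gene's 5% does not disqualify it.

First, make both NTS-DBLα domains at small scale. Compare their binding to uninfected erythrocytes, and test IgG against each for rosette disruption, with controls throughout. Scale up whichever variant shows surface staining, binding and disruption together. Co-display is thinly documented, so if both antibodies label most cells, check by cross-adsorption and two-color staining.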